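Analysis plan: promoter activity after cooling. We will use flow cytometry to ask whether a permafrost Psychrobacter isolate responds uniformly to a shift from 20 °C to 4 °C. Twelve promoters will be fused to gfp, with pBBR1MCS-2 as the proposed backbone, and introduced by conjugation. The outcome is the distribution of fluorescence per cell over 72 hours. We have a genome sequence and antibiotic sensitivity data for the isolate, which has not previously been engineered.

Reporter construction will wait until a backbone has been validated in this isolate. Despite its broad host range, pBBR1MCS-2 can fail to replicate in Psychrobacter, in which case even efficient mating yields no reporter strains. Our default will therefore be a mobilizable shuttle with a native Psychrobacter replicon, such as pPS-BR. Because laboratories report mixed results, and plain pBBR1MCS-2 works in at least one strain, we will test both.

Each empty vector will be mated into the isolate in parallel. Transfer frequency will be calculated as transconjugant CFU divided by total recipient CFU, after correcting for dilution. Colonies with the shuttle alone will be read as pointing to a replication barrier. If neither gives colonies, we will check the donors against a permissive host, then investigate selection, restriction and other replicons.

Acceptance will require recovery of intact plasmid from purified transconjugants. We will also determine the fraction of colonies still resistant after the 72-hour protocol without antibiotic, since cells that lose the plasmid could resemble a nonresponding subpopulation. All twelve fusions will then be built in the accepted backbone.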